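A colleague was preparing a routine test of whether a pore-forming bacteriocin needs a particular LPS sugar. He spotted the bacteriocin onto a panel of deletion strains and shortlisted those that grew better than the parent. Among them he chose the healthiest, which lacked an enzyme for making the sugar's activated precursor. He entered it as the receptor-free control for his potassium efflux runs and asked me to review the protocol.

Growth and efflux measure different outcomes and can disagree in either direction. A partly resistant strain may leak almost normally, while one whose growth is inhibited may give a flat trace. His choice is particularly risky because a supply deletion can leave some receptor, though not all do. I recommended deleting a transferase acting at or before that sugar, preferably one giving resistance in both assays. He should confirm, in three independent efflux runs at his intended dose and duration, that treated and untreated traces match. If his original strain responds, he should examine its LPS before dismissing the sugar.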